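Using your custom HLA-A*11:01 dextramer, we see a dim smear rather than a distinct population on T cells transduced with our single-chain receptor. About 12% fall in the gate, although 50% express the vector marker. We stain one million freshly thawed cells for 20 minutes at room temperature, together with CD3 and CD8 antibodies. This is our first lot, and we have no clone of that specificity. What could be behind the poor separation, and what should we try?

My best bet is that the receptor is sparse or poorly folded at the surface, with the staining conditions costing you further signal. Single-chain receptors often express weakly, and the vector marker only proves transduction. A faulty dextramer lot comes third.

Fix the staining first, since that is easiest. Rest the thawed cells overnight, then treat with 50 nM dasatinib for 30 minutes at 37°C to limit receptor internalisation. Spin the dextramer to remove aggregates and add it alone for 20 minutes at room temperature, trying half, one and two times the recommended amount. Then add antibodies for 20 minutes on ice, because some CD3 and CD8 clones interfere with binding. Include a viability dye and wash at least twice. Run your old protocol alongside, with untransduced cells and an irrelevant A*11:01 dextramer as negatives.

The most informative addition is a separate tube stained for the receptor's Vβ or tag, plotted against the vector marker. If receptor staining is weak and only the brightest marker-positive cells bind dextramer, expression is limiting. Check whether your format needs a coexpressed Cα, and consider murine constant domains or a stabilising disulfide. If the receptor is abundant but binding stays poor, suspect folding, low affinity or the reagent. Binding confined to CD8 cells suggests coreceptor dependence, so gate them separately, as CD4 cells could be diluting your 12%. An equal smear on marker-negative cells means background.

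You don't need a clone to test the lot. Express the parental two-chain TCR in a CD8-positive, TCR-knockout Jurkat line. Bright staining clears the dextramer and implicates the single-chain design. If that also fails despite good surface CD3, confirm the peptide and request a replacement lot or an independently made tetramer.

If separation remains poor, try an unconjugated anti-fluorochrome antibody to stabilise binding, and measure CD137 after overnight culture with peptide-pulsed A*11:01 targets. Receptors that stain badly can still work well, and you can sort on the marker meanwhile.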